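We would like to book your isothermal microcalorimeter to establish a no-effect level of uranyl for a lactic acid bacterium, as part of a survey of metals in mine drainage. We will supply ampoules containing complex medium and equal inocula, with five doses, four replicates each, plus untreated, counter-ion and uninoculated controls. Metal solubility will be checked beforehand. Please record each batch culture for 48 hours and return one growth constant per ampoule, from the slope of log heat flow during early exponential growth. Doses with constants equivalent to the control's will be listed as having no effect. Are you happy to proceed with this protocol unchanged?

What could produce a false finding of no effect? I first think of uranyl precipitating in complex medium, but you are checking solubility. Binding to medium components will still make the result specific to that medium. The counter-ion and uninoculated controls cover the anion and chemical heat. Four replicates are reasonable if the equivalence margin is set beforehand.

Does the early slope capture the toxicity? That is my real doubt. It describes the first few doublings that we can detect. It would work if uranyl acted at once and slowed growth by a constant amount. I have no good reason to assume that here.

Why might the effect come later? Lactic acid bacteria acidify their medium as they grow, and a sealed ampoule has no pH control. Uranyl speciation depends strongly on pH. As acid builds up, metal held in carbonate or other complexes can shift into more available forms. The cells also use up preferred nutrients and face growing acid stress. A dose could therefore leave the early slope untouched, yet slow later growth or end it sooner. A solubility check beforehand would not reveal that.

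Would the slope miss anything else? It would miss a longer lag, because a delayed curve can rise just as steeply. Do we need a different experiment? No. The 48-hour recordings will already contain this information, and only the proposed analysis discards it.

So I would run the ampoules as planned, but I would not accept the scoring rule unchanged. I cannot be sure that uranyl acts late in your strain, but I think the risk of overstating the no-effect level is substantial. I would return the full curves, with the early constant, the later growth slope, peak heat flow, time to peak and total heat. List a dose as having no effect only if it is equivalent to the control on all of these.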